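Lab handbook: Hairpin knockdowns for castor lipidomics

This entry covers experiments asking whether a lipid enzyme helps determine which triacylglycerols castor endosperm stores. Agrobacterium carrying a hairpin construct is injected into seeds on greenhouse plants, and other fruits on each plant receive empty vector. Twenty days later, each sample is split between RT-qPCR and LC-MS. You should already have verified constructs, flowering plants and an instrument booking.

The usual instinct in a knockdown is to treat early, before the product accumulates. Here that leaves almost nothing to extract, since injection at 20–30 days after pollination causes nearly every seed to abort before sampling.

1. **Date each flower at pollination and schedule injection for about day 40.** This choice matters most. It catches peak oil synthesis in seeds that can often withstand the needle. Older seeds are hardier but have largely finished making oil.
2. **Allow for 50–60% loss.** This applies even with the precautions below. Use fruits injected = fruits required / (survival fraction × fraction of survivors expressing). Six samples, with 0.4 surviving and an assumed 0.5 expressing, require 30 fruits per treatment.
3. **Dissect spares.** Temperature and cultivar alter the calendar, so look for distinct, oil-accumulating endosperm with no drying.
4. **Pilot doubtful material at 35, 40 and 45 days.** The recommended age has a narrow evidence base. Adopt the earliest age yielding enough expressing seeds after the full 20 days, because first-week counts miss later deaths.
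5. **Prepare a dilute inoculum.** Spin down AGL1 grown to an optical density of 0.2. Restore the original volume with MS medium containing 30 g/L sucrose and 100 µM acetosyringone, which promotes DNA transfer.
6. **Inject without detaching the fruit.** Guide a 0.33 mm needle through the wall into the endosperm, pierce the seed again so pressure can escape, and infiltrate about 300 µL. These settings are workable but have not been optimized.
7. **Treat controls at the same age.** Lipid profiles change with development.
8. **Count losses regularly and collect 20 days after injection.** A difference in survival between hairpin and control can bias the comparison.
9. **Verify knockdown before comparing lipids.** Expect a muted change, because triacylglycerols stored before treatment remain in the extract.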